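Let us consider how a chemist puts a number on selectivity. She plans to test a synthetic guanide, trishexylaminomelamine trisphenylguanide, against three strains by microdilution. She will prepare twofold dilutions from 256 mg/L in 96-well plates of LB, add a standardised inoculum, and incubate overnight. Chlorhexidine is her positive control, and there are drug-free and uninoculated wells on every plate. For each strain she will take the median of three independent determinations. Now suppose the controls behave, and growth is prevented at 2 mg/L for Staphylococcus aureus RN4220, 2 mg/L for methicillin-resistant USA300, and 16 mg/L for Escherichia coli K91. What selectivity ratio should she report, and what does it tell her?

The ratio compares two nominal concentrations, so it helps to follow the compound from the dilution series to the bacterium. Any error in weighing, purity or salt form affects all strains equally and cancels. In the well, some of this greasy cation may stick to the plastic. A constant fractional loss also cancels, while saturable binding would take proportionally more from the dilute wells and slightly understate the preference for staphylococci. Precipitation is most likely near 256 mg/L, well above either endpoint.

The remaining compound then meets the LB, whose components may bind it and whose salt and unadjusted magnesium and calcium levels can affect its access to bacterial surfaces. Absolute values could therefore differ from those in cation-adjusted Mueller–Hinton broth. However, all three strains share the same medium, and erasing the difference would require an eightfold shift in one species relative to the other. A shift of roughly one dilution is more plausible. If anything, low divalent cation levels loosen the E. coli outer membrane and narrow the gap.

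Finally, the compound must reach the cytoplasmic membrane or another target. In E. coli, some is held back by the outer membrane or pumped out, which is real biological selectivity. The endpoint is then read in twofold steps, so the ratio could reasonably lie between about 4 and 16, but a gap of three dilutions exceeds the usual reading uncertainty.

She should report a selectivity ratio of 16/2 = 8 for each S. aureus strain over E. coli K91, stating that it was measured in LB. The compound inhibits these staphylococci at about one eighth of the concentration needed for this E. coli, and methicillin resistance brings no detectable loss of potency. The ratio describes growth inhibition among these strains; selectivity over mammalian cells would need a separate toxicity measurement.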